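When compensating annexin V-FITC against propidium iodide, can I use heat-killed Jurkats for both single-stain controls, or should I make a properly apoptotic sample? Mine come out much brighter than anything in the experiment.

Heat-killed Jurkats are fine for both. Compensation measures the dye's spillover, which doesn't depend on how the cells died, and controls should be at least as bright as your samples. Extra brightness is only a problem if the positives go off scale or beyond the detector's linear range, so check them in both channels.

I'd heat an aliquot at 65°C for 5 to 10 minutes, cool it on ice and mix it equally with healthy cells. Split this into unstained, annexin-only and PI-only tubes, each with about 100,000 cells in 100 µl of binding buffer containing 2.5 mM calcium. Stain for 15 minutes at room temperature in the dark, add 400 µl of the same buffer and run within an hour. Avoid EDTA or a PBS wash after staining, since either strips off the annexin.

If the positives are off scale, lower the voltage and record every tube at that setting. If that costs you resolution in the real samples, keep your voltages and use two to four times less dye in the controls. Widen the scatter gate to include the dead cells, which usually have lower forward scatter, and collect at least 5,000 positives.

Compensation is right when the positive and negative populations have the same median in the other dye's channel. Heating can raise autofluorescence, so if your samples look overcompensated, compare unstained live and heated cells. If they differ, use the unstained heated cells as your negative reference.

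A properly apoptotic sample is still useful for placing quadrants and showing that the assay works, because heated cells go almost entirely double positive. Treating Jurkats with 1 µM staurosporine for 3 to 4 hours, or 5 µM camptothecin for 4 to 6 hours, should give a clear annexin-positive, PI-negative population.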